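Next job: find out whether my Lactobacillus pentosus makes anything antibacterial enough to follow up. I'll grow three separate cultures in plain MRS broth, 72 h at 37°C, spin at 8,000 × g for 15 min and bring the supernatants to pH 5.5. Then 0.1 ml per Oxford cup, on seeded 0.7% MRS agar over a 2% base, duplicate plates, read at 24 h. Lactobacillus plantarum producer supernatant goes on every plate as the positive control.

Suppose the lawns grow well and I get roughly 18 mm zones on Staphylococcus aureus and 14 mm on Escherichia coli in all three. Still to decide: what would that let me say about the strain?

If I picture a test bacterium beside the cup, it is already sitting in MRS when the supernatant arrives. I might worry that carried-over acetate, citrate or Tween would inhibit it, but it has been bathed in those since seeding, and its neighbours grow into a good lawn. Broth ingredients are therefore a poor explanation for these zones.

What it newly meets is fermentation products, including lactate. At pH 5.5, only about 2 percent of lactic acid is in the undissociated form that readily enters cells. Acetate is more protonated, but over the next few hours that small volume spreads into buffered agar of higher pH, easing both stresses. Acid could contribute near the cup, but I doubt it would alone clear 18 mm.

I also wonder about lactobacilli that escape the spin and wake up on fresh MRS. They would need to acidify the surrounding agar before the lawn establishes. A small remnant, stressed by 72 hours in spent broth, will probably lose that race, and filtering would remove the possibility.

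I could therefore say that the strain reproducibly yields diffusible antibacterial activity against both test organisms at pH 5.5, and that it merits follow-up. S. aureus appears more sensitive in this assay. I couldn't yet call the agent a bacteriocin, so I would next characterize filtered supernatant with protease, catalase and pH 6.5 treatments, alongside lactate-matched MRS.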